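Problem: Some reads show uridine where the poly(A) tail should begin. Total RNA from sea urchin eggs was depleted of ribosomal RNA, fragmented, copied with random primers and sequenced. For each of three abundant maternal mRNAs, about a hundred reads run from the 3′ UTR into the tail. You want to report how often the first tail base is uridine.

Diagnosis: Uridine at this position can be greatly overstated when tails are recovered by ligating a 3′ adapter and amplifying between it and a gene-specific primer. Such a result needs confirming in a different kind of library. Your RNA was fragmented and randomly primed, so it never passed through that selection, and ordinary counting is appropriate.

Action:

1. Align the reads with soft clipping allowed, so that tail bases are retained.
2. Locate the end of the UTR against the genome, allowing for alternative cleavage sites. Assign encoded uridines to the UTR.
3. Keep reads with a unique UTR match and several good-quality tail bases, and remove duplicates.
4. For each mRNA, divide the reads with uridine at the first tail position by all reads covering that position.
5. Report both counts, the fraction and a binomial confidence interval.

A hundred reads will readily show whether uridine is common or rare there, although small differences between mRNAs will remain unresolved. Restrict the statement to the start of the tail, since these fragments need not include its far end.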